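A yeast prion researcher naturally assumes that an amyloid will smear on a detergent gel and dissolve into single molecules when boiled. Yet some tough amyloids partly survive boiling, and some enter the gel only afterwards, probably because heat fragments huge assemblies. Demanding the familiar behaviour excludes them.

In general, a definition drawn from the best-known examples can make unusual ones seem not to exist.

Exercise.

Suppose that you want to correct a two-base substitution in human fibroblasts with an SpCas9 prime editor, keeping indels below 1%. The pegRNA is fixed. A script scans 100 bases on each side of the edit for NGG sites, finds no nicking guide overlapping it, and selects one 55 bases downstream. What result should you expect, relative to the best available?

Solution. The script admits only textbook sites, and so loses any usable site that departs from the textbook. NGG corresponds to dissolving on boiling, and weaker PAMs to the overlooked amyloids. The selected guide cuts unedited DNA too, permitting simultaneous nicks. Expect it probably to raise both editing and indels, perhaps past your limit. You might then wrongly decide that this trade is unavoidable.

The analogy cannot tell you which other PAM works. It is a particular fact that ordinary SpCas9 can make a useful second nick at NAG, although how often is unknown. Search the edited sequence for NGG and NAG on the strand opposite the pegRNA protospacer. Keep guides whose protospacer is changed, or whose PAM is created, by the edit. These PE3b guides nick mostly after editing. Test them first, with untreated and pegRNA-only controls, and accept one only if it improves correction while keeping indels below 1%.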